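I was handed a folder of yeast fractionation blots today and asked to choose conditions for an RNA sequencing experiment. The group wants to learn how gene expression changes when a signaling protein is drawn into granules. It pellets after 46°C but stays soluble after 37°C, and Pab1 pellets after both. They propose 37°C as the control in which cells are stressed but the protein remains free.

These bands come from whatever holds together through bead beating and spinning. Our protein could occupy fragile foci at 37°C and escape while Pab1 stays behind, which would spoil that control. I'll first compare native samples with cells crosslinked straight after stress (1% formaldehyde, one hour on ice, then 0.1 M glycine). If its fixed pellet-to-supernatant ratio rises above that of fixed unstressed cells, with Pyk1 still soluble, I can't call it free. The rescue has little validation, so I'll also look for foci before booking any sequencing.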